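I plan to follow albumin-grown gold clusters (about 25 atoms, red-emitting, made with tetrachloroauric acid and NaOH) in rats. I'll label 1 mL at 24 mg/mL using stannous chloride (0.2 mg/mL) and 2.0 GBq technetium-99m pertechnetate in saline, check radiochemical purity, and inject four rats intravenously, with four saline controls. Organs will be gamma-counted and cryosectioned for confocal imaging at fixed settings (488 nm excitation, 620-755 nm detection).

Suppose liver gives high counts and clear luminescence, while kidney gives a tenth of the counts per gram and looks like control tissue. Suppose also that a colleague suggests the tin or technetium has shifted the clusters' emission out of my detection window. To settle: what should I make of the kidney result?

The telling detail is that the liver luminesces. It received the same labelled preparation as the kidney and was imaged at the same settings, so a clear signal above control liver means the labelled clusters still emit within 620-755 nm.

Could labelling have moved the spectrum at all? Technetium is far too scarce: 2.0 GBq is roughly 0.1 nmol, or several times that including technetium-99, against about 360 nmol of albumin. Tin, at roughly 1 mM in the solution used, is plentiful enough that it might alter brightness or nudge the peak. However, these clusters have a broad emission band centred around 640-680 nm, and the window is 135 nm wide. A shift large enough to escape it would have darkened the liver too, so my colleague's suggestion does not explain the kidney.

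The counts offer a simpler explanation. A tenth of the activity per gram implies roughly a tenth of the cluster signal at best, which is easily lost in the kidney's strong autofluorescence under 488 nm excitation. Gamma counting has very little background and is much more sensitive. The distribution also makes sense, since albumin-bound clusters are too large for efficient glomerular filtration.

I will report low kidney uptake of the radiolabel, about 10% of the liver value per gram, with any clusters there below the confocal detection limit at these settings. The labelling procedure can stay as it is.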